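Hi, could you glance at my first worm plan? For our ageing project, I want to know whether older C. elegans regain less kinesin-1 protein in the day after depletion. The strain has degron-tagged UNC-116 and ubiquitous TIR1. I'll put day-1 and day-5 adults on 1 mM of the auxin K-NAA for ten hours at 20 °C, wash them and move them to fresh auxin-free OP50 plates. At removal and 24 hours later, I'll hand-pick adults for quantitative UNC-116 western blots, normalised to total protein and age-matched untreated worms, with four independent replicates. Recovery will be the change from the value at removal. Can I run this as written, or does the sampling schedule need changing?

The first thing to examine is whether the two samples measure what the project asks. The quantity of interest is protein regained in one day, and blots at removal and 24 hours later bracket exactly that interval. Intermediate samples would describe the shape of recovery, and later ones would show whether it eventually completes, but neither is needed for this comparison.

Unequal depletion could mislead, because older worms may take up auxin or degrade the target less efficiently. However, you measure the starting level at each age and subtract it, so leftover protein will not be counted as recovery. Age-matched untreated worms account for differences in normal UNC-116 abundance, including any background degradation by TIR1. Total protein is also a sensible loading reference, since individual housekeeping proteins can shift with age.

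Progeny would be a serious contaminant in a bulk wash, particularly from the younger adults, but hand-picking excludes larvae and laid eggs. Embryos still inside the mothers remain part of the sample. That makes this a whole-animal measurement, which suits a question that names no particular tissue.

Auxin remaining inside the worms after washing could delay recovery, and clearance might differ with age. This would matter if you claimed to measure synthesis rates, but you are asking how much protein returns, whatever limits it. Even little recovery at both ages would be informative about that first day. Four independent replicates are reasonable for detecting a substantial difference, although a small one may remain unresolved.

Run it as written, sampling at removal and 24 hours later. I am fairly confident that this schedule and your controls give a fair comparison of how much UNC-116 young and older adults regain in the day after depletion.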